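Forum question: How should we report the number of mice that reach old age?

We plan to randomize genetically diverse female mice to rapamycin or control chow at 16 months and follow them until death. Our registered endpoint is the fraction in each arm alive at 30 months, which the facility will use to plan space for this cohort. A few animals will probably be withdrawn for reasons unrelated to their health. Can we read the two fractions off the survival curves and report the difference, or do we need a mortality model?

Best answer: Most people would read the Kaplan–Meier estimates at 30 months and subtract one from the other, and that is the right analysis here.

Trouble comes when a survival benefit is divided between the slope and baseline of a Gompertz mortality curve, and a flatter slope is taken to mean slower aging. In genetically diverse female mice, rapamycin's benefit can divide very differently between cohorts housed and fed differently, even when their hazard ratios agree. A claim about aging rate therefore has to recur in independent cohorts.

Your endpoint, however, is the fraction alive at an age chosen in advance. It is calculated directly from the deaths and the numbers at risk, and no way of dividing the benefit between two parameters can change it.

1. Enter every mouse at randomization. Record her age at death, or censor her at the age she is withdrawn. Decide beforehand how humane euthanasia will be counted, and use the same rule in both arms.
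2. At each age with a death, count the deaths, d, and the mice at risk just beforehand, n.
3. For each arm, multiply the terms (1 − d/n) through 30 months. The product, S, estimates survival to that age among mice alive at 16 months.
4. Calculate Greenwood's variance, V = S² × Σ d/[n(n − d)], summing over the same ages.
5. Subtract control S from treated S. An approximate 95% interval is that difference ± 1.96 × √(V treated + V control). If you assign treatment by cage, get the interval by resampling whole cages instead.
6. Plot both curves with the numbers at risk underneath.

Go ahead with the registered analysis, and report the two 30-month fractions and their difference with its interval.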